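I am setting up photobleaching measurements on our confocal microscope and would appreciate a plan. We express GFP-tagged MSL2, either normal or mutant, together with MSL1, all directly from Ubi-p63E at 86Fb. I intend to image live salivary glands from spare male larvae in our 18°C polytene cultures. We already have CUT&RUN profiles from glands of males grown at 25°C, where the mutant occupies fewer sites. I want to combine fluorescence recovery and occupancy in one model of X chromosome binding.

Grow the larvae for your main imaging series at 25°C, with equal transgene copy numbers in mutant and control. Your model would otherwise assume one protein concentration for animals that may have two. When Ubi-p63E drives MSL1 and MSL2 at 86Fb, both can accumulate to higher levels at 18°C, which runs counter to GAL4/UAS behavior. Extra protein could alter the free fraction in your recovery curves and help a weak mutant fill sites that it misses at 25°C.

Before including any cool-reared material, work through this plan.

1. Establish independent cultures of each genotype at both temperatures, and dissect male glands at the stage you will image. The effect is documented only in females of a single genotype, with no established size, so your tagged males need testing.
2. Immunoblot for MSL2, MSL1 and a loading control, with wild-type male glands as a reference. Two Ubi-driven copies can already give up to roughly triple the normal male amount of MSL1. Do not expect that partner to hold MSL2 steady, because additional MSL1 raises it.
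3. Read band intensities against a series of twofold dilutions. Divide each by its loading control, then obtain R by dividing the 18°C result by the 25°C result. An increase is supported when the confidence interval for log R across cultures lies entirely above zero.
4. Pursue the mechanism only if your model requires it. In that case, quantify transgene RNA, examine an unrelated Ubi-p63E reporter at 86Fb, and repeat the blot without transgenic MSL1.
5. Confirm that the difference between mutant and control recovery holds at 25°C before fitting it jointly with CUT&RUN. Give this step priority if time is short.

If R comes out near one, a temperature-driven change in dose is unlikely to account for any mismatch between imaging and occupancy.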